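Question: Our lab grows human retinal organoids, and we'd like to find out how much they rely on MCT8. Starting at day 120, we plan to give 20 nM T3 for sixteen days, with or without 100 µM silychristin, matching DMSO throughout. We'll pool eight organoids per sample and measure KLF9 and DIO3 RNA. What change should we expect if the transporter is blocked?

Best answer: Your assay watches the tissue's response to a substance, while your question concerns how much of it gets in. Those can part company, because cells may have several ways to admit a molecule and also control its destruction and their response to it.

The obvious prediction is that your two transcripts will fall. Yet in brain organoids, similar treatment can raise them above T3 alone, and so can deiodinase inhibition. Nobody knows why, and the evidence is from a single laboratory. For retina this is only grounds for suspicion, so I wouldn't promise either direction. But if you insist on a decrease, you might wrongly decide that MCT8 is unimportant there.

Don't make falling RNA the test of blockade. Check whether silychristin reduces the removal of T3 from the medium. Run vehicle, T3 alone, T3 with silychristin, T3 with 30 µM iopanoic acid, and T3 without tissue, starting inhibitors 24 hours early. Keep each pool in 4 mL and sample for LC-MS/MS 72 hours after the final complete change. If MCT8 carries much of the hormone, depletion, 1 − (T3 with organoids / T3 without), should decline without shrinkage or extra apoptosis.

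Measure 3,3′-T2 and 3′-T1 as well. If retina follows brain, T2's share of their sum should hold steady with silychristin and climb with iopanoic acid. Establish those patterns first, and then see which way your transcripts go.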